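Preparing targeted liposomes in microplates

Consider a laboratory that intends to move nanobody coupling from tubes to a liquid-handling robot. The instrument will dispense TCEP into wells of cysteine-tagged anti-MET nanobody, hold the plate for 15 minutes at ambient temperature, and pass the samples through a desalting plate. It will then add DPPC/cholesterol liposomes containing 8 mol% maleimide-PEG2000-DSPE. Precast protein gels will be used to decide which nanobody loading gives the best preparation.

A quick score that counts all shifted protein as the desired product would overlook an unexpectedly heavy conjugate. A 15.6 kDa nanobody with one PEG-lipid should appear near 18.5 kDa, yet these reaction conditions give a band near 25 kDa, distinct from the dimer at about 30 kDa. The favored explanation is that TCEP opens the buried disulfide, allowing further lipids to attach. Band position cannot prove this, because PEG conjugates may migrate anomalously.

Automation leaves the chemistry unchanged, so the program should be built around reduction time.

First, add a 200-fold molar excess of TCEP and allow each well 5 minutes at room temperature, including any wait for the pipetting head. If the robot cannot meet that schedule, reduce for 15 minutes on ice. Either treatment diminishes the heavy band while retaining efficient coupling.

Second, desalt promptly and add liposomes containing 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE. The resulting pattern more closely resembles single attachment, though it does not establish what proportion is singly attached.

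Third, choose the loading range with yield in mind. At 1 or 2 mol% maleimide, expect over half the nanobody to remain free when it is added at 64 µM. Even at 4 mol%, efficiency declines at the highest loadings.

Fourth, reserve wells for mild and harsh reduction, supply both from one liposome batch, and run their products next to uncoupled protein. This control matters because the guidance derives from a lone nanobody and from bands whose intensities are unmeasured.

Finally, examine the heavy band as a share of all conjugate. If it is absent throughout, the ordinary timing can stay. If it is present but constant, try still milder reduction and investigate abnormal migration or maleimide reacting with amines. If it increases with harsher treatment, program the mildest reduction that couples well, and rank the loadings under that condition.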